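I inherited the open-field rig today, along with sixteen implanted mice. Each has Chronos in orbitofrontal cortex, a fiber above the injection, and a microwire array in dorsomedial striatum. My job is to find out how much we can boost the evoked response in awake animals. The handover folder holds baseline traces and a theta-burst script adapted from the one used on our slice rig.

The fiber sits over orbitofrontal cell bodies, and that changes my forecast. Theta-burst can work in awake mice at terminals in other pathways, with other opsins, but slice recipes do not transfer everywhere. Here I should expect roughly control-level responses after theta-burst or 5 Hz, and substantial depression after five minutes at 60 Hz. I should not predict depression from 50 Hz bursts merely because the frequencies are close, since the pulse counts differ enormously.

Support for this is slim and labs disagree, so I need my own screen. I will run theta-burst, 60 Hz and time-matched test pulses alone, probing at 0.2 Hz for 30 minutes before and afterward. Each minute's value will be 100 × amplitude / mean baseline amplitude. After averaging wires within mice, I will subtract the control change and attach a confidence interval.

If light drives spikes and 60 Hz lowers the response while theta-burst matches controls, I will report no appreciable boost, allowing that small or late effects could escape me.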